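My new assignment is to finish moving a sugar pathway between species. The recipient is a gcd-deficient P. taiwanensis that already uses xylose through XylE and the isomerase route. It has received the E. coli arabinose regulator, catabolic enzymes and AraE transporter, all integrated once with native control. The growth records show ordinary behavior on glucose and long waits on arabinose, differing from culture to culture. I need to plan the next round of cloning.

I could assume the cells need more of something, but first I should ask whether they have too much. A simple shortage ought to slow replicates similarly. Scattered waits suggest that each culture is waiting for a mutant.

This recipient can generally manage with araCBAD alone, and araE can harm it despite the low copy number and native promoter. Overexpression on induction is plausible but unmeasured. Findings vary among labs, so I'll test it here.

I'll purify late growers from independent cultures, confirm that they now start promptly, and read their cassette sequences. If one gene keeps acquiring stops or frameshifts, it goes. If I find missense changes, I'll delete that gene to learn whether it is still necessary, as it could be an overactive enzyme.

The key construct is araCBAD with its divergent promoter region, made in the unevolved parent. I'll follow several clones beside the original on arabinose and glucose for up to a week. Both lag and exponential rate must match the evolved isolates. Weak, graded transporter expression is my fallback.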